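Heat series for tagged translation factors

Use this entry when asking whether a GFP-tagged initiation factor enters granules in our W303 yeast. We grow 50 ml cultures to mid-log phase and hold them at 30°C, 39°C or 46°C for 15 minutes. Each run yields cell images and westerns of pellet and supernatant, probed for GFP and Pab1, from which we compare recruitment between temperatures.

1. Halve every culture immediately afterward and harvest one half unfixed. Alone, this half can mislead, because lysis can release factors recruited at 39°C while Pab1 still pellets.
2. Keep the remainder in 1% formaldehyde on ice for 1 hour to preserve weak associations.
3. Stop fixation with 0.1 M glycine, wash, and fractionate both halves.
4. Compare pellet-to-supernatant ratios against matching 30°C controls, since fixation can raise background.
5. Check the images, as this recipe is provisional. Foci with enrichment only after fixation suggest recruitment that does not withstand lysis.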